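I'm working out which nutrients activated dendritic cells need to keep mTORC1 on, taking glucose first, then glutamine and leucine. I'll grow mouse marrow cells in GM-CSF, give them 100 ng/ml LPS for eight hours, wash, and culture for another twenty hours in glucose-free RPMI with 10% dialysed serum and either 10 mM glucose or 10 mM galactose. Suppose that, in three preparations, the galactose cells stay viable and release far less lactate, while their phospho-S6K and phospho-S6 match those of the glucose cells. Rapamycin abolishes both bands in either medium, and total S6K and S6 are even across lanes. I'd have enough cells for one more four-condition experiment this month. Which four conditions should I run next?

Your galactose cells are alive, release much less lactate and keep S6K phosphorylated. Rapamycin removes the signal, so the bands are reporting mTORC1, and the even totals argue against a loading artefact. Three preparations make chance an unattractive explanation. Leftover glucose is also unlikely to sustain twenty hours of signalling after a wash and a move into dialysed serum.

It is tempting to cross glucose off, but look at what replaced it. Galactose is converted to glucose-6-phosphate and feeds the same pathways, only more slowly. Lactate tells you how much carbon spills out of the end of glycolysis, whereas mTORC1 responds to energy status and to intermediates further up. A trickle of galactose could keep those adequate while lactate collapses. You have shown that mTORC1 tolerates a large fall in lactate production, but both groups still had sugar.

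A culture with no added sugar addresses that gap directly. Using 2-deoxyglucose would muddy it by consuming ATP and disturbing glycosylation. Repeating galactose or rapamycin would only buy an answer you already have, which leaves room for your two amino acids. Each should be withdrawn with glucose present, so that only one nutrient changes at a time.

The main risk is that these activated cells can depend heavily on glycolysis and may die without sugar. A missing band at twenty hours could then simply mean dying cells.

I would run complete medium with 10 mM glucose, the same medium with neither glucose nor galactose, glucose medium without glutamine, and glucose medium without leucine. Make all four from one base with dialysed serum, after the same LPS treatment. Harvest a small portion of each at about two hours, ahead of the twenty-hour endpoint, and measure viability at both times. Loss of phospho-S6K in healthy cells would indicate a requirement, while persistence without sugar would justify setting glucose aside. I am confident this is the best use of your cells, though the sugar-free result could go either way.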